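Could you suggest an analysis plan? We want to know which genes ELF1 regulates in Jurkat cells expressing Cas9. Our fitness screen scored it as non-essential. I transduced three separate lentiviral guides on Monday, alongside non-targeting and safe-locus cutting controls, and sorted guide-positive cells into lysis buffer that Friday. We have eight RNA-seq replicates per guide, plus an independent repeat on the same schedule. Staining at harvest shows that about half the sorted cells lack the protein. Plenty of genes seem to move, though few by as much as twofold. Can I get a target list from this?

A hasty list made with a twofold cutoff would discard many real targets, because half your cells still have the protein. The samples themselves are suitable for ordinary differential expression analysis.

With a dividing knockout pool, I first check the harvest date. A response can be strong at days 3–5 and gone by about day 7, even in sorted cells and for a non-essential gene, perhaps because functional cells take over or the knockouts compensate. A weak result from the second week would need an earlier repeat. Monday to Friday puts you at day 4, however, so go ahead with what you have.

1. Check library quality and sample clustering, and remove genes with very low counts.
2. Fit the raw counts in DESeq2 or edgeR, comparing each guide with the safe-locus controls from the same harvest. Analyse the two experiments separately.
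3. Compare safe-locus with non-targeting controls to flag responses to cutting itself.
4. Call candidates at FDR below 0.1 and absolute log2 fold change above 0.2. With a null fraction f and an r-fold change in those cells, the pool changes about (1 − f + fr)-fold. At your f of 0.5, a fourfold decrease reads as 0.625 of control.
5. Plot fold changes between guides and between experiments. Keep genes that agree, and distrust those driven by one guide.
6. Report the list as genes responding to ELF1 loss at day 4, together with the fraction of cells lacking protein. Even early responders may be indirect, so claims of direct regulation need further evidence.

Reports of fading differ between labs, and it may not happen in your line. If you later want to claim that these changes last, check them against a day 7 harvest. Your present list does not need to wait for that.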